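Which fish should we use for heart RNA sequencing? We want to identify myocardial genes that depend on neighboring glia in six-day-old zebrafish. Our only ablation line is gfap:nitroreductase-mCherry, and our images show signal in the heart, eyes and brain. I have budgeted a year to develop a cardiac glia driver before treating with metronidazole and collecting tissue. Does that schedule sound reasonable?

Your target cells sit directly downstream of the caudal vein, so your existing line may suffice. Metronidazole injected there can deplete cardiac cells without measurably depleting retinal ones, whereas immersion exposes both. Body-averaged concentration can understate what the heart receives, and entering neural tissue does not guarantee a lethal dose there.

Before building anything, pilot injections against vehicle over days 3 to 5. Quantify cardiac and retinal mCherry on day 6, choosing the lowest dose that depletes the heart. Brain sparing is unproven, so inspect it before collecting hearts for sequencing.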